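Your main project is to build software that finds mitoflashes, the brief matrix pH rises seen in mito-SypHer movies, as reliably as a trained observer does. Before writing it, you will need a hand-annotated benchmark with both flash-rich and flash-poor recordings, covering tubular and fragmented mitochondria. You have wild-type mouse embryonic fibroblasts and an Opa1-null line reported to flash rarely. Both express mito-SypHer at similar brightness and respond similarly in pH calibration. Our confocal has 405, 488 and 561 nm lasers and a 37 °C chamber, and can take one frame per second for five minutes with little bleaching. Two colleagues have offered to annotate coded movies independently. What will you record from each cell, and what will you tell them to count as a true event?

A mitoflash typically lasts around ten seconds, so one frame per second should sample it several times, and five minutes gives a reasonable chance of catching some. Bleaching is slight and much slower. Similar brightness and calibration also make it unlikely that the null cells would seem quiet simply because their sensor works poorly.

What else changes brightness within seconds? A mitochondrion is about half a micrometre across, and a confocal section is roughly a micrometre thick. A fragment moving a few tenths of a micrometre per second can enter and leave focus in the time a flash takes, changing intensity as much or more. Opa1-null mitochondria are fragmented, and if their true flashes are rare, such movements could outnumber them. Two observers could agree perfectly on these false events, so coding the movies cannot solve this.

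The sensor gives us a way to separate them. Rising pH increases SypHer fluorescence under 488 nm excitation, while fluorescence under 405 nm falls or changes little. Movement into focus raises both together. The two readings must be nearly simultaneous, however. Switching lasers line by line separates them by milliseconds, during which movement is negligible.

A potential dye at 561 nm would add information, but depolarization may occur without a pH flash (though results on this differ between labs), and the ratio already addresses the main ambiguity.

I would therefore record both 488 and 405 nm excitation channels from every cell, alternating by line, at one pair per second for five minutes at 37 °C. Give the annotators both channels and their background-subtracted ratio. They should count an abrupt, reversible rise in the 488/405 ratio within a trackable mitochondrion, exceeding three times baseline noise for at least three frames, with 488 rising and no matching rise at 405. First confirm on a few cells that the added violet light gives usable signal without making event rates climb. I am confident this will give a sounder benchmark than brightness alone.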